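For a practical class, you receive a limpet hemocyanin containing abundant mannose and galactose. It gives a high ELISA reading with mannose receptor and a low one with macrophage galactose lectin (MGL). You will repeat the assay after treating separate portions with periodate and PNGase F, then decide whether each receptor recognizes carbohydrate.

**Which way should each reading move after periodate?**

Expect mannose receptor binding to fall as terminal sugars are damaged, and MGL binding to rise. Inner 3-substituted galactose resists oxidation and may become accessible, although this explanation is unproven.

**Would unchanged MGL binding after PNGase F rule out sugar recognition?**

It would not, because O-glycans and some N-glycans remain. Both treatments are partial.

**How would you verify a rise?**

Titrate periodate against a mock treatment, reduce residual aldehydes, and confirm that EDTA and GalNAc block the gain. An oxidized nonbinding glycoprotein should stay negative.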